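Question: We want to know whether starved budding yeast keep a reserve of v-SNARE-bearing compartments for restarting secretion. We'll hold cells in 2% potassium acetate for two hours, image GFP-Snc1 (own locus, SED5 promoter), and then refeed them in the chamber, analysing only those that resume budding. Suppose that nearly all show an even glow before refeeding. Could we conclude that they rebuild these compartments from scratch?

Best answer: Dead cells would be most readers' first thought, but you are only analysing ones that bud again.

The weak link is going from "this family member shows no structures" to "the family occupies no structures". Where two proteins can do the same work, the untagged one may be concentrated somewhere that the tagged one doesn't reveal, so a blank image speaks for only half of the pair.

Your untagged half is Snc2. Under these conditions GFP-Snc1 does go diffuse in all but a few percent of cells, while GFP-Snc2 remains conspicuous on a reshaped trans-Golgi network. Why they differ is an open question. You would be proposing the reconstruction of compartments that had never gone away. Nor would the glow show that Snc1 is inactive.

So no: at low expression, you can't read one paralog as the other. Run the refeeding experiment with a single GFP on the N-terminus of Snc2, again at its own locus under the SED5 promoter. Add an integral marker, such as Drs2 with three C-terminal mCherry copies, because a peripheral protein that left the Golgi in starvation and returned with food could also mimic rebuilding. Score foci in both channels, verify their overlap, and follow those foci through refeeding.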